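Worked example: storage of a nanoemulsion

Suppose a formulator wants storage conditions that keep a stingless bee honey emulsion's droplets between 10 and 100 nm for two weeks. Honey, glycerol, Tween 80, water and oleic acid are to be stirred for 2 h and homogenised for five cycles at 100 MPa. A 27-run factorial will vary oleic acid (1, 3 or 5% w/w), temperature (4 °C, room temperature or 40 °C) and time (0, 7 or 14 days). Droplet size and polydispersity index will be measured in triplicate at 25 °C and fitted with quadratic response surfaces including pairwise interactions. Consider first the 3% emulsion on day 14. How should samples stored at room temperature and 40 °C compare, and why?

The sample stored at 40 °C should have larger droplets, and probably a higher polydispersity index, than the room-temperature sample. Room temperature is therefore more likely to keep it within 10–100 nm, although the actual diameters must be measured.

Warming lowers the viscosity of the continuous phase, so droplets collide more often. It also reduces hydration of Tween 80's headgroups, somewhat weakening the barrier to coalescence. Meanwhile, oleic acid moves more readily from small droplets to large ones, accelerating Ostwald ripening. Cooling to 25 °C for measurement will not reverse this growth.

Could a quadratic fitted to only three levels mislead us? It could misplace an optimum between the tested settings, but 3% oleic acid on day 14 is measured directly at both temperatures. This comparison needs no interpolation, so the shape of the fitted surface cannot change it. Of the two conditions, room temperature is the better choice for two weeks of storage.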